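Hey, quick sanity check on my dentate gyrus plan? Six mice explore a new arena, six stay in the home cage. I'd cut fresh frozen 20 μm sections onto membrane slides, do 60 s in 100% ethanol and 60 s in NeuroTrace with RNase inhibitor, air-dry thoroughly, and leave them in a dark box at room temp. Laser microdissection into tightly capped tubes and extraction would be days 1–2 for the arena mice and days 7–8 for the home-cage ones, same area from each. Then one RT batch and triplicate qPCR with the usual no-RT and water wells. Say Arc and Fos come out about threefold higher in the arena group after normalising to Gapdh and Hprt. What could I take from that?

Let's draw the timeline first. The home-cage sections wait about six days longer, so storage time tracks group exactly. If Arc and Fos decayed during that wait, we would see apparent induction in the arena mice.

How much decay would we need? Threefold is about 1.6 cycles after normalisation, so both transcripts would have to lose two thirds of their amplifiable copies over and above any loss of Gapdh and Hprt. But our sections are ethanol-fixed and thoroughly dried, and RNases need water to work. The short half-lives of Arc and Fos in living neurons depend on active decay machinery, which has stopped here. Any slow chemical fragmentation should affect targets and references broadly alike, and short qPCR amplicons tolerate it well. The wet staining step is the more vulnerable moment, and it is brief, protected by inhibitor and identical for both groups.

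A damp box could let some degradation resume, so adding desiccant is sensible. Even then, we would expect later raw reference Cq values from the same dissected area well before a selective threefold loss. Against that small likely effect, we have a stimulus well known to induce both genes in dentate granule cells.

So, assuming we collect brains within the usual induction window, we can take the result as roughly threefold higher dentate Arc and Fos expression following the arena experience, including its handling, movement and novelty. Interleaving the dissection days would be tidier if convenient, but a week of dry storage is very unlikely to explain the difference.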